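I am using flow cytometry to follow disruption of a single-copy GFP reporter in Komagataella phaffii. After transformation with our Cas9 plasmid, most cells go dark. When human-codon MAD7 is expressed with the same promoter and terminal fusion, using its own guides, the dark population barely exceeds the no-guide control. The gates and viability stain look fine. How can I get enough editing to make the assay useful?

Check whether that shared fusion is an SV40 nuclear localization signal, which can suit Cas9 while leaving MAD7 roughly ten times less effective. Substitute one C-terminal signal from the yeast's own Set7. Run both signals on several MAD7 coding sequences with a fixed guide, since the two choices affect each other. For every pairing, measure the dark fraction above background and plate an aliquot to count transformants. Resist simply switching to host codons, as that can suppress both readings. Set7's lead rests on one locus, so verify it by sequencing your reporter.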